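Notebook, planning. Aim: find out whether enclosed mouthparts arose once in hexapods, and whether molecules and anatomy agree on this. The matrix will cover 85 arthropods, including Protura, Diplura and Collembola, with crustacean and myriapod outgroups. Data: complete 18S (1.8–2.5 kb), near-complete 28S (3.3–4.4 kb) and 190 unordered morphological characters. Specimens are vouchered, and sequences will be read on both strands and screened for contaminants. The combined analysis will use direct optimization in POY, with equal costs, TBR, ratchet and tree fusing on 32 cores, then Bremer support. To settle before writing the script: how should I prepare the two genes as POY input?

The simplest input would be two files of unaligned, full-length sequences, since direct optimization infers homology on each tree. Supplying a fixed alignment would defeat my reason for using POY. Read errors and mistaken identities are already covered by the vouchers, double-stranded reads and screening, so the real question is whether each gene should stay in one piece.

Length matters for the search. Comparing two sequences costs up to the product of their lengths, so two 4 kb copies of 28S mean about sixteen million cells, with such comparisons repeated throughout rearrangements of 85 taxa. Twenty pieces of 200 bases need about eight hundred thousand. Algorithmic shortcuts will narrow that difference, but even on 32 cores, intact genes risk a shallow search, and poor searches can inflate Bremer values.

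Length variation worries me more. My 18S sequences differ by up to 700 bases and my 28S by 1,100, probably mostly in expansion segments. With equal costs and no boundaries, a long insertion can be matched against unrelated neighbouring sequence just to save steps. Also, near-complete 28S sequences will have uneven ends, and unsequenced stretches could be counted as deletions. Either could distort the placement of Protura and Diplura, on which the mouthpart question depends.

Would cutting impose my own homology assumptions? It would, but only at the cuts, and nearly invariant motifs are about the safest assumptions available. Is it equally safe to leave everything between the cuts free? I want to know whether molecules agree with anatomy, yet POY will choose alignment and tree together to minimize a total that includes my 190 anatomical characters. Where several alignments cost about the same, bases can slide into whichever suits the morphological tree. Real conflict could then look like agreement, and equal costs do nothing to prevent it.

Secondary structure gives me evidence of homology that owes nothing to mouthparts, and using it need not fix the whole alignment. I'll align both genes to structural templates, confirm stems by compensatory substitutions, and load the reliable positions as prealigned, keeping their gaps and coding unread ends as missing. Each ambiguous loop or variable stem becomes a separate unaligned fragment, and insertions in different helices never share one. Since those fragments can still bend toward anatomy, I'll compare the combined tree with one from the fixed sites alone.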